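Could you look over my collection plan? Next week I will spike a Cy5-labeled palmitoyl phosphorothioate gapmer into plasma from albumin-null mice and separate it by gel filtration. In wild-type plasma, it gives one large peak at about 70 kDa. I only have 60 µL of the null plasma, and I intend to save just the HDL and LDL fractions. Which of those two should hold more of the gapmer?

Save the 60–80 kDa fractions too, because most of your gapmer may stay there. Histidine-rich glycoprotein (HRG) is close to albumin in size and binds the oligonucleotide tightly even without palmitate. Measure each candidate's Kd, including HRG's, and rank carriers by binding-site concentration divided by Kd. Roughly, HRG scores a few hundred, while HDL and LDL score a few tens each, so losing albumin need not favor lipoproteins. The evidence is thin and HRG remains unconfirmed, so test it by depletion and add-back. Even your wild-type peak does not prove albumin binding.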